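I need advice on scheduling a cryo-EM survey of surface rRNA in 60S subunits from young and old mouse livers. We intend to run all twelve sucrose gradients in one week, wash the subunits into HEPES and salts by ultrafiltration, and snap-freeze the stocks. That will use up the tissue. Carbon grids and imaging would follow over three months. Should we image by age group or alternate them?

Your timetable commits every sample to a buffer change before anyone sees what it does. Purification media sometimes contain an unrecognised protectant, and harm done in its absence may not be undone by adding it back.

Here I'd suspect the loss of sucrose. Free human 60S subunits can aggregate or become disordered at the periphery when it is depleted, and neither a carbon support nor a sharp core shows that they have escaped. Some of the harm may occur on the concentrator membrane, before the stock is even frozen. If mouse subunits are similar, which needs checking, you could end up with twelve damaged stocks and erase the age difference you are seeking.

Alternate the ages, but first schedule a pilot on spare liver to test keeping the sucrose. Wash half of that pool as intended. Dilute the rest once, sixfold, to 12% sucrose and 90–100 mM KCl, concentrate it to about 2 µM, and snap-freeze both. Dilute tenfold for grids, so that the second carries 1.2% sucrose. Inspect the images for clumps, and compare the outer rRNA at about 6 Å with matched particle numbers. If sucrose improves either, make all twelve stocks in 12% and image them in about 1.2%, trying a higher level before ascribing any missing rRNA to age.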